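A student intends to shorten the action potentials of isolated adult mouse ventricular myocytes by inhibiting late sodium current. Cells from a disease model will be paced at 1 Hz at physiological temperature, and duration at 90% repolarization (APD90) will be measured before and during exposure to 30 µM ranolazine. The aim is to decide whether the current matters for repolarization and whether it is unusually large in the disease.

Question 1. Does the chosen treatment suit the aim?

Answer. No. Although it inhibits late sodium current, 30 µM ranolazine lengthens APD90. The near absence of IKr, the potassium current it also blocks, does not prevent this. The student should choose 10 µM eleclazine, a more selective compound that shortens APD90. Both effects are established for acute treatment of cells from young adult wild-type and Mecp2-null males.

Question 2. Would shortening in the disease cells reveal an oversized late current?

Answer. It would not, because wild-type APD90 also falls with eleclazine and can fall in similar proportion. The student must treat both groups, convert each cell's response to a percentage of its baseline, and compare it with time-matched vehicle. This also shows how a different disease model responds.

Question 3. What would justify saying that late current contributes to APD90?

Answer. Two independent inhibitors must agree, since eleclazine might owe its effect to a different target. The student should add an unrelated selective blocker and make the claim only if it too shortens APD90.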